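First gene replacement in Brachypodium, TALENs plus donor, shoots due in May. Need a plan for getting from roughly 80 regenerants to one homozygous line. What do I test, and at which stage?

Screen the regenerants by junction PCR, confirm the whole locus by sequencing, and expect to find your homozygote in the T1. Replacement is rare, so 80 plants may yield none. Keep more callus coming if you can.

1. Before May, design a pair for each junction, with one primer outside the homology arm and one specific to the replacement. Make sure the outside primers bind nowhere in the transferred DNA, or recombined donor can create a junction off target. Add a spanning pair outside both arms, and pairs for the TALENs and donor backbone. Check that wild-type DNA spiked with donor gives no junction bands.
2. As shoots root, sample two leaves each and test both junctions, with an endogenous amplification control. Keep plants with oversized bands, which can be true replacements with end joining on one side. Record the source callus, since siblings may be one event.
3. Sequence the spanning product from positives, ideally by nanopore to separate alleles. This matters because a donor can copy flanking sequence and integrate elsewhere, and loss of the TALEN site may just be an indel.
4. Take three to five independent confirmed plants to seed, if you have them. If the replacement destroys the TALEN site, favour those with no intact site left, which may mark strong, early cutting and better odds of inheritance. T0s can be chimeric, so test several tillers and harvest them separately. Bd21-3 takes roughly three months under 20-hour days.
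5. Sow 24 to 48 T1 seeds per event, after about a week of moist chilling. Look for both junctions, no original allele (with or without indels) and no TALENs or backbone. A fully heterozygous parent gives one homozygote in four, or one in sixteen also free of a single unlinked transgene.
6. Sequence the whole locus in your chosen plants, and check copy number by digital PCR or Southern blot, since a deletion on the other chromosome can mimic homozygosity.
7. Confirm that about 20 T2 plants all carry only the replacement, then bulk seed. Keep a second line and a wild-type sibling for phenotyping.

If no T0 passes, sequence the target in a dozen. Frequent indels mean the TALENs work, so screen progeny of plants retaining TALENs, donor and an intact site. No indels means you should test the TALENs in protoplasts before transforming again.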